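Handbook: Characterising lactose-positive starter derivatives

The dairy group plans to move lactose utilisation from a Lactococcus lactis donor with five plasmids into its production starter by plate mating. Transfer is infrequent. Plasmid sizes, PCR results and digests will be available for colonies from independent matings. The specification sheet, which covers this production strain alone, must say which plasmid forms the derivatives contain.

Rare transfer from a donor with several plasmids can give different main products in different recipients, as it does with one Salmonella donor. Labs differ on this, so anyone describing a donor's routes should check by dividing cultures among several strains. This sheet, however, concerns only the production starter. What another strain would receive cannot change it.

1. Mate the donor with the production starter as planned, because that is the host being described. Plate each parent alone to confirm that the selection works.

2. Pick colonies from across the independent matings, so that siblings do not dominate the sample.

3. Purify them and confirm the starter's identity, to exclude surviving donors.

4. Size the plasmids and run PCR for the lactose genes and replicons, to group the derivatives by form.

5. Compare representative digests with those of both parents' plasmids, since size alone does not identify a product.

Use the one recipient, and enter the forms you find under that strain's name.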